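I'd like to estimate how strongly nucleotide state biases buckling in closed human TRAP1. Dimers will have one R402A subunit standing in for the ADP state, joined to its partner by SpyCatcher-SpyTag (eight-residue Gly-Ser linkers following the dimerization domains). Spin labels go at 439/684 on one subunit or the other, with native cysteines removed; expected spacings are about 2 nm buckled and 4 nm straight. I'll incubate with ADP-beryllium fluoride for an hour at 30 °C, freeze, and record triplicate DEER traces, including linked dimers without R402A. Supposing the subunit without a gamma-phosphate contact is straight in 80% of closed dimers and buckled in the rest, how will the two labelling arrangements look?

Each dimer carries one spin pair, so each trace reports the shape of the labelled subunit. A closed dimer has one buckled and one straight subunit, making the two arrangements complementary.

Could the fusion or mutation distort those shapes? The tether follows domains that already hold the subunits together, and its flexible linkers should transmit little strain to the labelled region. R402A removes a gamma-phosphate contact, which is the intended perturbation, and should mainly shift the balance between existing conformations. Appreciable distortion is therefore unlikely, and would show as displaced peaks. Linked dimers without R402A provide the reference, with roughly equal populations expected at 2 and 4 nm.

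The two arrangements should thus give the same peak positions with reversed areas. **Labels on the R402A subunit will give about 80% at 4 nm and 20% at 2 nm, while labels on its partner will give about 80% at 2 nm and 20% at 4 nm.** This fourfold preference corresponds to roughly 3.5 kJ/mol at 30 °C.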